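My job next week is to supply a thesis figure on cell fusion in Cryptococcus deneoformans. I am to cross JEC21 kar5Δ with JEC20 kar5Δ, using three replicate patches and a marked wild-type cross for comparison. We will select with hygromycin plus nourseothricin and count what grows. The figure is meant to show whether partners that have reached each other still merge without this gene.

Both parents lack KAR5, and they are JEC21 and JEC20. That is exactly the combination in which plating misleads about fusion. I should expect colony numbers to fall by about two thirds even though tube-connected partners merge at roughly the wild-type rate.

The main panel therefore has to come from the microscope. I'll use a Nop1-GFP parent in each cross and put all the patches on V8 together. At 24 hours I'll go through about 100 connected pairs per cross, plotting the share with green signal on both sides. I also need to check that the tag's marker doesn't make one parent resistant to both drugs.

What can the legend say about the lost colonies? Only that there are fewer. Arrest after fusion is plausible, but so is reduced pairing, and my pair scores won't separate those explanations.

I'll label the plating panel "double-resistant colonies" and keep the heading "cell fusion" for the fluorescence panel, which is where I'll draw the conclusion.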